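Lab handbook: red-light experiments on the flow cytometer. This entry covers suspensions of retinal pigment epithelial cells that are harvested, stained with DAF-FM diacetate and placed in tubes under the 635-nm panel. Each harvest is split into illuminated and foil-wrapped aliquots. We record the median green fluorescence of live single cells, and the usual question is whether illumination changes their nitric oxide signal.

Most people first resuspend the cells in plain saline buffer, as for routine cytometry. That lowers background, but it also withdraws respiratory fuel and can abolish the response. Collecting more events cannot restore it.

1. Illuminate at 37°C in DPBS containing 8 mM sodium pyruvate and 5 µM dye. Pyruvate is the default because it supports a modest increase, roughly 15%.
2. Never substitute another fuel untested. Succinate can turn that increase into a decrease, and glucose is not an established replacement.
3. Split a pilot harvest among pyruvate, no substrate and any proposed alternative. These expectations rest on a single line, wavelength and dye, so they need checking in your suspensions.
4. Give every buffer its own wrapped tube, because fuel shifts the baseline far more than light does.
5. Sample immediately and for several hours, since the difference varies with time.
6. Report raw medians beside 100 × (exposed − sham)/sham, because small denominators exaggerate changes.
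7. Include an NO scavenger, and check illuminated cell-free dye in a fluorometer, since fluorescence alone does not prove NO.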